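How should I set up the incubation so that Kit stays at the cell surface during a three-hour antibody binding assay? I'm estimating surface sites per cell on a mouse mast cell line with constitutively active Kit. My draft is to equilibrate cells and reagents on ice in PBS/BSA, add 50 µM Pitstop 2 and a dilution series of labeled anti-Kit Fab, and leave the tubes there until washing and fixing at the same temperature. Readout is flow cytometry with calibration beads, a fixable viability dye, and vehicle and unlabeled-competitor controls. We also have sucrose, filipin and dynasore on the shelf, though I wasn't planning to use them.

The most useful part of your draft is that everything is cold before the Fab goes in and stays cold through fixation. Constitutively active Kit can turn over quickly at 37 °C, but it still needs vesicles to leave the surface, and vesicle traffic essentially stops on ice. That covers clathrin-dependent and clathrin-independent uptake, as well as recycling and delivery of new receptor, so the surface pool should stay close to what it was when you chilled the cells.

That leaves Pitstop 2 with almost nothing to block. It would add three hours of exposure to DMSO and a compound with off-target effects, and a perfect match to the vehicle tubes would only mean you had run the assay twice. The shelf offers nothing better. Dynasore is equally redundant, hypertonic sucrose shrinks cells, and filipin disrupts membranes, which could give the Fab access to internal Kit.

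That internal pool matters because active mutants often accumulate inside the cell, and binding there would be competed by unlabeled Fab just like surface binding. However, you wash before fixing and exclude leaky cells with the viability dye, so it should not inflate your count. A Fab also avoids both mast cell Fc receptors and receptor crosslinking. Slow binding in the cold could leave your lowest concentrations short of equilibrium, but that mainly distorts apparent affinity. Your site count comes from the plateau, and the dilution series will show whether you reach it.

Where you could still get a clean curve and a wrong number is the conversion from fluorescence to sites. Beads that capture antibodies through Fc are unsuitable for a Fab, while fluorophore standards report dye equivalents, which need not equal Fab molecules. Use standards matched to your dye and divide by the effective fluorescence per Fab.

For the incubation itself, keep the three hours in PBS/BSA on wet ice, with cold washes and fixation as drafted. Leave out Pitstop 2 and its vehicle arm, and let the temperature hold Kit in place.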